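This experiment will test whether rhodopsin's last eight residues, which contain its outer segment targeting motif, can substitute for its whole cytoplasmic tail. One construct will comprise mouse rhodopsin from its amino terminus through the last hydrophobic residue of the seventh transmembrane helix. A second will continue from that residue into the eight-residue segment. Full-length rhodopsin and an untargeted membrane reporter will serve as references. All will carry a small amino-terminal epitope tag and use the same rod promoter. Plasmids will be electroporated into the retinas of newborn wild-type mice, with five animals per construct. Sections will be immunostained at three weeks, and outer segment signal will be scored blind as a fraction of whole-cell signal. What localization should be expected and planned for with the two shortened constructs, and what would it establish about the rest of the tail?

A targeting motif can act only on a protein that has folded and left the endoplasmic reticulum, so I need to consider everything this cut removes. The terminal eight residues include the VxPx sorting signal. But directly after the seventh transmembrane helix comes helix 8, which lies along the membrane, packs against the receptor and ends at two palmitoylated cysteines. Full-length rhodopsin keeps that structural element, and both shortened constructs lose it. They also lose something smaller. Stopping at the last hydrophobic residue removes the lysine just beyond it, and by the positive-inside rule, basic residues help seat a helix's cytoplasmic end. The appended ETSQVAPA supplies no replacement. Either loss could hold the protein in the reticulum, and restoring all of helix 8 would return the lysine too, leaving me unable to tell which mattered.

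I will therefore plan for both proteins to stay mostly in the inner segment and around the nucleus, scoring below the untargeted reporter. That would establish neither that the motif is insufficient nor that the remaining tail is indispensable.

To test the junction, I will add constructs restoring only the lysine, with and without the motif, and restore helix 8 with its cysteines in a separate pair. Improvement only with lysine plus motif would suggest that my cut had masked a working signal. A neutral residue in the lysine's place will distinguish charge from spacing. Since native rhodopsin may carry a truncated partner along, I will repeat any rescue in knockout rods, and claim specific targeting only if it exceeds the untargeted reporter there.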